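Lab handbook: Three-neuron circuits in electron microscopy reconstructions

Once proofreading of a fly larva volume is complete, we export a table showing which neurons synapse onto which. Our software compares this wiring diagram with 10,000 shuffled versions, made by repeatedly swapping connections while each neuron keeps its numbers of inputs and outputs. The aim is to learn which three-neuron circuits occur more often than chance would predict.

1. Run the comparison at least four times with different seeds, saving every shuffled diagram's counts. Each diagram derives from the last, so even 10,000 can vary too little and exaggerate significance.
2. Compare histograms, means, standard deviations and verdicts between runs, because a trapped run can look healthy alone.
3. If they differ, add swaps before and between samples to weaken the correlation. Record persistent disagreement as unresolved.
4. Report both counts and concentrations (shares of all connected triplets), having chosen the primary measure beforehand. Shuffling changes the triplet total, so their verdicts can be opposite.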